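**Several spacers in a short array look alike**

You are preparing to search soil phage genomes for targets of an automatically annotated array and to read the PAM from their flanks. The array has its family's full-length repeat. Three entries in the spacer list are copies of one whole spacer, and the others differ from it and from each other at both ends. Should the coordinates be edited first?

**What to consider:** Coordinates need editing when nearly all distinct spacers, read in one direction, carry the same terminal block. That block is misassigned repeat, and it can spoil full-length matches and move flanks away from the PAM.

**Diagnosis:** Here, the only matching ends belong to copies of a single spacer, so they are real spacer sequence. Counted once, that spacer joins a set with varied ends and a complete repeat.

**Action:** Leave the coordinates alone. Search with one copy of each spacer and collect the flanks as usual.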